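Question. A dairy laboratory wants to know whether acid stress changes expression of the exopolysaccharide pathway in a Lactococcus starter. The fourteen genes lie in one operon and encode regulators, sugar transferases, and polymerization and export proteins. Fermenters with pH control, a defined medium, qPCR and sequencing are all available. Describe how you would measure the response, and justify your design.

Model answer. The request treats a collection of genes as though it had a single expression level. That invites measuring whichever is convenient, yet genes transcribed together can answer the same stress in opposite directions, or not at all. Internal initiation, early termination or differing RNA stability probably accounts for this. Whether it happens in this starter has to be tested.

If acid lowered a transferase transcript while raising an export transcript, the laboratory would report repression or induction according to which primers it had ordered. Averaging the two could suggest that nothing had happened.

No one or two genes should therefore be accepted as the readout on the strength of operon structure. I would list all fourteen by role and use RNA-seq with counts for each gene. I would sample triplicate acidified and control fermenters at matched times before the shift, during stress and after restoring the pH, measuring growth and polysaccharide per cell each time. Agreement would be tested through gene-by-treatment interactions, since one gene reaching significance while another misses it doesn't establish a difference. I would claim a pathway-wide response only if the genes agreed, and otherwise describe each one and its relation to polymer yield.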